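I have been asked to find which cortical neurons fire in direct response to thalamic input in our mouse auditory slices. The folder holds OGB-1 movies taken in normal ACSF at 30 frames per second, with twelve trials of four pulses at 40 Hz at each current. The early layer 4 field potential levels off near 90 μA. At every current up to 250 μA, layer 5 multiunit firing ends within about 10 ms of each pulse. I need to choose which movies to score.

These movies arise when a thalamic volley makes cortical cells spike and calcium enters them. Spikes driven by neighboring cells brighten the dye too, and the frames are too slow to tell me the source. That becomes a serious problem when stimulation ignites UP states, the recurrent bursts that can start at less current than direct spiking needs. I would then keep the input strong and suppress the bursts with high-divalent ACSF.

Here, though, layer 5 falls silent right after each pulse, even far beyond the current that saturates the field response. There are no UP states to remove, and extra divalents would raise spike threshold and could hide real responders.

I will score the normal ACSF movies at 90 μA, average the twelve trials, and count cells whose ΔF/F exceeds three baseline standard deviations over roughly 130 ms. Before calling them monosynaptic, I will patch some responders in fresh slices, looking for latencies below 10 ms and jitter below 1 ms, and finish with CNQX plus APV to expose antidromic cells.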